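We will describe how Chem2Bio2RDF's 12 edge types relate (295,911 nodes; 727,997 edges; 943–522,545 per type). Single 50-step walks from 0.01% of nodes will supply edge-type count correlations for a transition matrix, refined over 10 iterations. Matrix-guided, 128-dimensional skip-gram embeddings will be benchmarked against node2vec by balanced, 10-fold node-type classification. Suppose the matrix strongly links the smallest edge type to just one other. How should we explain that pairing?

The obvious reading is that the two edge types are functionally related: walks that use one tend to use the other, perhaps because they share a class of node or represent successive steps from compound to biological effect.

That reading depends on the walks having sampled the smallest type often enough to estimate a correlation. Starting from 0.01% of 295,911 nodes gives about 30 walks, or roughly 1,500 steps per iteration. The smallest type makes up 943 of 727,997 edges, about 0.13%, so we expect only around two traversals if edges are visited in proportion to their abundance. Local structure will shift that figure, but the visits will probably cluster in one or two walks, and many samples will contain none.

Its count vector will therefore be almost entirely zeros. Any other uncommon type that happens to appear in the same walk can correlate strongly with it, while the remaining types show little. A single strong partner is just what sparse sampling can produce. Ten iterations do not provide ten independent confirmations, because each matrix steers the next walks and may reinforce an early coincidence. Beating node2vec would not validate the pairing either, since node-type classification can succeed with almost no contribution from these 943 edges.

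We will therefore count the distinct walks containing each type, then re-estimate the matrix with many thousands of walks, including starts stratified by edge type, across independent seeds. We will also tabulate directly which edge types share endpoints with the smallest one, to see whether the schema alone forces the association.

As designed, the pairing cannot be distinguished from a sampling accident, and we will give it no biological explanation. It will merit interpretation only if the same partner recurs under adequate sampling.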